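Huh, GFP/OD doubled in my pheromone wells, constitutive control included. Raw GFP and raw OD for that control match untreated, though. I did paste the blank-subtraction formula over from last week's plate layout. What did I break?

Most likely the pasted formula still points at last week's blank positions, which now hold something else. If raw GFP and OD match between treated and untreated control wells, the same blanks must give the same ratio, so those wells are being processed differently. Subtracting a well containing cells from the pheromone ODs, for example, could halve the denominator and double the ratio.

Click into one treated and one untreated control cell and compare the highlighted references with this week's plate map, for both GFP and OD. If the blanks started out right, look for relative references that slid as you pasted or filled down, then for a sample reference pointing at the wrong well. A halved corrected OD or a doubled corrected GFP tells you which formula to fix.

Average this plate's medium-only wells into one labeled cell for OD and another for GFP, and point every well at those with absolute references. Calculate one control pair by hand to confirm that the fold change returns to about one. If you didn't include blanks this time, read the same medium and volume in the same plate type at the same settings.

Then recalculate the whole plate, since your reporter's induction is probably distorted too. The raw readings should be usable, so there is no need to repeat the experiment. For future runs, have the sheet find blanks from a plate map, so the formulas follow any layout change.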